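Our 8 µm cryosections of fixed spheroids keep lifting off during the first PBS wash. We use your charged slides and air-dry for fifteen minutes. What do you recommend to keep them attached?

Dry them for longer, as fifteen minutes is the likeliest problem. Fixed tissue grips charged glass less readily than fresh tissue, and a spheroid section has very little contact area. Give the slides one to two hours at room temperature, or 30 to 60 minutes on a 37 °C warmer. Overnight at room temperature suits most antigens too, with fluorescent samples kept dark. If you store slides at -80 °C, dry them before freezing and let them warm up in a closed box so that condensation doesn't loosen the sections.

Next, make that first wash gentler, because the surrounding OCT dissolves and can pull the spheroid away with it. Lay the slide flat, draw a hydrophobic barrier, pipette PBS beside the sections and draw it off from a corner after five minutes, without rocking. If they still lift, cover the dried sections with 4% paraformaldehyde for five to ten minutes before washing, provided your antigen tolerates the extra fixation.

Poor contact at pickup is the other common cause. Collect flat sections onto room-temperature slides so that they melt on immediately, as folds and bubbles let buffer underneath. Leftover sucrose also hinders adhesion, so remove the excess and let the spheroids sit in OCT for 15 to 30 minutes before freezing. Old or humid slides can lose their grip as well, so try an unopened box.

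You can settle this in an afternoon with spare sections from one block. Compare fifteen minutes with two hours of drying, on both your current slides and a fresh box, and add one post-fixed slide. Look at them before washing too. If only wrinkled sections lift, work on the cutting, starting at about -20 °C with a new blade.

If none of that holds them, switch to slides coated with chrome alum gelatin, or an adhesion slide made for difficult tissue, such as Superfrost Plus Gold.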